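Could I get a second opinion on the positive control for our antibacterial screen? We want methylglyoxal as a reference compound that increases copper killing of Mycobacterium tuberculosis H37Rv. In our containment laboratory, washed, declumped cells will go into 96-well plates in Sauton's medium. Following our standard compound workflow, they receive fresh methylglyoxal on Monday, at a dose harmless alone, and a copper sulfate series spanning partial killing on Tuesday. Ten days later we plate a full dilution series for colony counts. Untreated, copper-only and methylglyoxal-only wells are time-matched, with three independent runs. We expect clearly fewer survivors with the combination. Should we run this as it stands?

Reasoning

What I want from this control is dependable extra killing when copper meets an aldehyde-stressed cell. That is chemically plausible, since methylglyoxal attacks thiols and other nucleophiles, and copper defence relies partly on cysteine-rich proteins. Could the assay hide it? Sauton's lacks the albumin that would soak up both agents, and although its asparagine and citrate bind copper, the series already spans partial killing. Declumping and a full dilution series take care of most counting errors.

That brings me to the day between additions. For the colony counts to show an interaction, either Monday's methylglyoxal or its damage must still be there on Tuesday. A stable library compound would usually manage that. Methylglyoxal, however, is a reactive natural metabolite that cells are equipped to remove, and it can also react with the abundant asparagine in this medium. A dose that is harmless alone is quite likely one the cells clear comfortably. Its thiol adducts are largely reversible, so that part of the stress should fade as the free compound disappears.

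Might lasting protein adducts carry the effect overnight in such a slow grower? They might, but I would not rest a positive control on that, especially with a day available for repair. Nor would the planned wells expose the problem. Methylglyoxal alone would look harmless whether it persisted or vanished, and three runs would simply repeat the same timing. Ten further days in copper cannot restore an overlap that never happened.

I think there is a substantial risk that the combination will look much like copper alone, though I do not know the clearance rate in these wells. I would change the schedule and add fresh methylglyoxal together with the copper on Tuesday, moving the methylglyoxal-only control to match. In the first run, I would also keep one Monday pretreatment arm to learn whether the standard workflow loses the effect.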